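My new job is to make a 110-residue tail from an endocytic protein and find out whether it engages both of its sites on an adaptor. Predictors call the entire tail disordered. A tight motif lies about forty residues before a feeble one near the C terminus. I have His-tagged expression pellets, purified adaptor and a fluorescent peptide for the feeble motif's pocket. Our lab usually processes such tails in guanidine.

A disorder prediction cannot exclude local structure that holds these motifs in register. Guanidine might remove it for good, and I would hardly notice, because the tight motif would keep binding.

So I will lyse cold with lysozyme and keep denaturants and heat away through storage. My nickel buffers will contain 50 mM phosphate at pH 8 and 300 mM NaCl, with 10, 20 and 250 mM imidazole for lysis, washing and elution. A weak-motif deletion and an anchor mutant get identical handling.

I will measure overall affinity without washes, but the deciding measurement is probe displacement by fluorescence polarization. First I need the probe's Kd with this adaptor batch. From total adaptor P, probe L, tail C and bound probe B, I get R = Kd × B/(L − B), X = P − B − R and the competition constant Kc = R × (C − X)/X.

If both sites are engaged, Kc should approach the overall dissociation constant, and the deletion should bind more weakly. I will also check intact mass, since clipping could remove the terminal motif. This precaution rests on narrow evidence, so guanidine remains an option if its product competes like my native batch.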